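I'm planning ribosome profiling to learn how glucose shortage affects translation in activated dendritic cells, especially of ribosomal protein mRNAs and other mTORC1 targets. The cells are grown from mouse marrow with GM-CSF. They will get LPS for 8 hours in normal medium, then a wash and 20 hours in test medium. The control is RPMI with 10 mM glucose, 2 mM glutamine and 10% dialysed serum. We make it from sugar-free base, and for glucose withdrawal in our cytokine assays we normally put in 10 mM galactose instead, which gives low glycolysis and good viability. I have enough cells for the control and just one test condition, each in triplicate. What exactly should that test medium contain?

These cells will spend 20 hours in test medium after LPS has pushed them towards glycolysis. With only one comparison, every difference in ribosome footprints will be attributed to glucose shortage. Yet footprints on ribosomal protein mRNAs respond to mTORC1 activity and translational stress generally, so amino acid depletion, lost growth factors or dying cells could produce a similar pattern.

Matching glutamine, serum and washing deals with most of that, and dialysed serum contributes little hidden glucose. The sugar is the real decision.

Galactose is attractive because viability is already known to be good. However, low glycolysis describes flux towards lactate, and does not establish what the nutrient sensors see. Galactose still feeds hexose phosphate and glycosylation pools, which could soften the shortage response. It can also accumulate as galactose 1-phosphate and cause stress of its own. Without a third arm, I could not separate effects of removing glucose from effects of adding abundant galactose.

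Omitting sugar altogether removes that ambiguity but creates another. Activated dendritic cells grown with GM-CSF make nitric oxide, which inhibits respiration, so 20 hours without sugar risks profiling energy collapse and selected survivors. Their survival in galactose does not guarantee survival without it.

A low glucose concentration fits the question better. Around 1 mM should become increasingly limiting as the cells consume it, although a dense culture could exhaust it early. A generous volume, about 5 mL per million cells in both arms, should slow that decline.

I would use sugar-free RPMI with 1 mM glucose, 2 mM glutamine and 10% dialysed serum, with no galactose and everything else matching the control. Beforehand, I would run one small pilot at the intended density, checking viability and 4E-BP1 phosphorylation at 20 hours. I am fairly confident that leaving out galactose gives the more interpretable experiment, and only moderately sure that 1 mM is the best starting concentration.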